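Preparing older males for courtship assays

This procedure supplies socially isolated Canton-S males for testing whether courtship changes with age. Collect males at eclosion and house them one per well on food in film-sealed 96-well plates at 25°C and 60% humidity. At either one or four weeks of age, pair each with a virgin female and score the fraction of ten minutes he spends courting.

1. Transfer the males to fresh plates every 2–3 days throughout isolation. A weekly transfer is less work, but it leaves fewer Canton-S males alive at four weeks. You would have fewer to test, and their courtship might not represent the cohort you started with.
2. Replace the whole plate, including food and film. Nobody has established which part of an old plate does the harm, and a full change renews everything. Do not substitute 48- or 24-well plates, since the extra room does not improve survival.
3. Use the same transfer interval for both age groups, so that you do not compare differences in care along with differences in age.
4. Record deaths at each transfer and report them with the courtship scores, because those scores describe survivors only.
5. Time the last transfer to fall equally long before testing in both groups, so that recent handling is matched.

Before collecting any males, book plate changes for every Monday, Wednesday and Friday up to the final courtship session.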